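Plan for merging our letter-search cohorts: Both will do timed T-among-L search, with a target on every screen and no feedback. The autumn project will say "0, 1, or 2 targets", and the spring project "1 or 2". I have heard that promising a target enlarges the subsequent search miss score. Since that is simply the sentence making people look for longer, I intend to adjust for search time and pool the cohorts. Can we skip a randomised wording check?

Review: Keep the check. You should indeed expect the "1 or 2" cohort to find more lone targets, complete about as many pairs, and so score higher. But the shortcut assumes two things.

First, wording is the likely cause, but your cohorts also differ in term and project, and adjusting for time cannot separate those. Second, longer searching accounts for at least part of the gain, but perhaps not all. People promised a target also make more false clicks, so readiness to accept doubtful letters may contribute.

Within one intake, randomly assign the two sentences on identical displays. Record lone-target hits, pairs completed, false clicks and search time on misses, entering timeouts at the full limit. Calculate the score as P(easy alone) × P(hard alone) − P(both).

Longer searches on misses and a higher baseline, with similar pair accuracy, show that the score depends on wording. Extra hits and false clicks without extra time point to readier clicking.

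Report the two cohorts separately with their exact instructions, and use one sentence for any groups you intend to pool.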